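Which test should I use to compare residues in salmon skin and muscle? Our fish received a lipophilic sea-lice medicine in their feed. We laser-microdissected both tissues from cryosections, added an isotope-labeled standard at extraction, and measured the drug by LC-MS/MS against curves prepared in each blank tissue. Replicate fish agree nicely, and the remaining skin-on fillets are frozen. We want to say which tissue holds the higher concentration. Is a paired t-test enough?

A test alone could confidently pick the wrong tissue. Microdissection may under-measure skin and muscle by different factors, and standards introduced at extraction miss both prior losses and drug that never comes free.

Assay ordinary skin and muscle homogenates from those same fillets first. Divide each microdissected result by its matching homogenate result, then take the geometric mean per tissue to get its recovery, f. Multiply your skin-to-muscle ratio by f(muscle) / f(skin), including both uncertainties in the interval. Without that check, report detection in both tissues and leave their order open.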